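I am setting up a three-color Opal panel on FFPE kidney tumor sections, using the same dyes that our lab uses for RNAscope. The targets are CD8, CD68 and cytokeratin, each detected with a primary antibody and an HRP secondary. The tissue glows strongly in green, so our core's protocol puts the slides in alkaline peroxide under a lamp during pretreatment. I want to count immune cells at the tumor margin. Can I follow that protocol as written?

Alkaline peroxide applied before probe hybridization impairs RNA staining, probably because alkali degrades the transcripts before the probes bind. That is why, in RNAscope, the bleach waits until after hybridization and AMP1–3, just ahead of the first HRP reagent and dye. Your three targets, however, are all proteins detected with antibodies, so none of your signal depends on intact RNA. Go ahead and bleach during pretreatment as your core does. Rinse thoroughly, then stain with your usual antibody controls.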